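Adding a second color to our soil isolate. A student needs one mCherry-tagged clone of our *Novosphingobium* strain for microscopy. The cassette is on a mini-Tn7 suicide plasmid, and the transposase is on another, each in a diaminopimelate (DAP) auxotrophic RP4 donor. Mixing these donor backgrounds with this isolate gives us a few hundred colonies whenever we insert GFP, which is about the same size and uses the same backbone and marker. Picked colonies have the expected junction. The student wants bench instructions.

Ordinary triparental mating can yield nothing in wild-type *Rhodobacter sphaeroides*, where an extra conjugal helper and pre-expressed transposase improve recovery. This isolate already gives hundreds of integrants, so neither is needed.

1. Mix the washed recipient with both donors, since insertion requires both plasmids.
2. Mate for your usual time on antibiotic-free agar with DAP, which keeps the donors alive.
3. Plate on selective medium without DAP to remove the donors.
4. Check a few colonies by junction PCR and fluorescence, because resistance alone proves neither location nor expression.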